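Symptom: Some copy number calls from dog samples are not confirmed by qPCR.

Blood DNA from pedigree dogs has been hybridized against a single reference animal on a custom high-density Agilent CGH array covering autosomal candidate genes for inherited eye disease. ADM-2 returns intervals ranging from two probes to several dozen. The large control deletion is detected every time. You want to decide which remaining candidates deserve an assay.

Likely cause: Long, slight drifts in the baseline are being called. The score is roughly |mean log2 ratio| × √(probe count) / noise, so length can make up for a weak signal. Real variants of two to five probes often score just above 6.

Avoid raising the threshold to 8. That can remove about half the real variants while the longest artifacts survive. Fuzzy Zero also sacrifices real calls. Your large control cannot reveal these losses, because it passes every setting.

Remedy:

1. Check the derivative log ratio spread. It should ideally be 0.2 or less. Rehybridize at 0.3 or more.
2. Reanalyse at threshold 6, enabling centralization and GC correction and disabling Fuzzy Zero.
3. Retain calls with at least two probes and an absolute mean log2 ratio over 0.3. A three-probe minimum discards real events.
4. Apply the main correction by examining individual probes. Keep a call only if at least one third reach +0.5 for a gain or −0.8 for a loss. In three-probe calls, require two. True single-copy changes approach +0.58 or −1, which baseline drift seldom does.
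5. Examine every dog's profile, including targets without calls, since the software misses some visible variants. Rate candidates likely, possible or unlikely against the flanking probes and overall noise, and obtain a second reader's review.
6. Verify anything you will report by qPCR or another independent assay. Even persuasive calls can fail, particularly near centromeres.
7. Run several dogs twice to gauge misses. One hybridization may overlook a fifth to a half of calls.

Limits: These cutoffs rest on limited human data. Before adopting them, count how many confirmed and refuted canine calls each setting keeps, including small known variants. Relax step 4 if true variants have compressed ratios. Do not apply the amplitude filters to tumours or mosaic animals, whose real shifts are shallow.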